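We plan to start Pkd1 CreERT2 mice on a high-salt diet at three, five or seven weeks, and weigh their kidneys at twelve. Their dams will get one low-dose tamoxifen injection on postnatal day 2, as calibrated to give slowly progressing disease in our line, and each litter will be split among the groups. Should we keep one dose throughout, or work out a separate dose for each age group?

A single dose serving several age groups is worth questioning, because a treatment's efficiency can shift as animals mature. With tamoxifen in milk, measured Pkd1 deletion in kidney drops tenfold or more between injection on day 2 and injection after the first week, so older groups can seem protected when they simply have fewer mutant cells.

That requires the pups to differ in age when the tamoxifen arrives. Yours are all induced on day 2, and the groups diverge only weeks later, when the diet begins. Splitting litters also shares out differences between dams. Keep your one established dose, assign littermates at random, and compare kidney weights as planned.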